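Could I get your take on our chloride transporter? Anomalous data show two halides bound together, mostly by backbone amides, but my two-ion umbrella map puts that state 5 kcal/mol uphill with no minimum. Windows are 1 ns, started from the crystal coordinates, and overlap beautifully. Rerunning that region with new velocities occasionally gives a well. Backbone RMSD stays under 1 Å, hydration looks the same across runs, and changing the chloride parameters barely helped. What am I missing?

My best bet is a slow torsion in a residue donating an amide. Its side-chain rotamer can reposition the NH even while pointing away from the ions, or the peptide itself can flip. Rare switches would explain the occasional well without showing in RMSD or overlap. Crystal coordinates are no safeguard, since the preferred rotamer can change with occupancy.

Compare runs with and without the well, plotting every site-lining residue's chi1, phi/psi and amide H to chloride distances by window, including during equilibration.

- If a rotamer separates the runs, compute one map per rotamer, restrained just enough to prevent flips. Their energy zeros are unrelated, so also compute the torsional profile with zero, one and two ions bound, starting from each rotamer to check convergence. Double occupancy should favor the rotamer that stabilizes it.
- If only backbone angles differ, seed windows from both conformations and extend to 10 to 20 ns initially. If they still disagree, bias the offending dihedral or use Hamiltonian replica exchange on the loop. Treat Ser/Tyr hydroxyl switches the same way.
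- If the runs converge but remain uphill, revisit protonation, especially of nearby glutamates. Missing amide polarization comes next, which you can probe with Drude or quantum cluster calculations.

For a quick test, restrain the suspect torsion in the orientation that gives the well and rerun only that region. A reproducible minimum would implicate it, though you must account for the restraint free energy before quoting a depth.

Also check the refined occupancies. Two anomalous peaks can represent alternative singly occupied states, particularly if their occupancies sum to one or less, and bromide or iodide may bind differently from chloride.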